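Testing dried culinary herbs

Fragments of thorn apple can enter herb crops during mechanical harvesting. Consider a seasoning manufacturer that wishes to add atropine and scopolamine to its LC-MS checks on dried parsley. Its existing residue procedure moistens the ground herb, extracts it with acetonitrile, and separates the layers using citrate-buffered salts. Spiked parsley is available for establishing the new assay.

The moistening step should not be carried over automatically. Both alkaloids are cations at citrate pH and are likely to be retained in the lower, aqueous layer, leaving less to detect. A better starting point is to agitate the dry herb in neat acetonitrile for about 30 minutes before adding salts. Because this guidance rests on limited experience with spiked tea, it needs confirming in parsley. Extract equally spiked portions both ways, holding the acetonitrile volume constant, and adopt moistening only where peak areas before internal standard correction warrant it.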